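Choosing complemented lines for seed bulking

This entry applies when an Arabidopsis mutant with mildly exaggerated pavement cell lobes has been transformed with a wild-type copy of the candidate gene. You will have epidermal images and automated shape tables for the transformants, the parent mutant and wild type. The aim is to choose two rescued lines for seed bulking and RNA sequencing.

1. Inspect outline overlays before accepting rescue. Software can drop large, highly lobed cells, making unrescued lines look normal. Evidence is limited, so check your images.
2. Blind to genotype, hand-outline every complete, focused cell touching each field's diagonal, including both controls. This keeps the software from choosing the sample.
3. Compare solidity (area / convex hull area) across plants. Prefer the tracings if methods disagree, because more automated measurements retain the bias.
4. Advance lines only when the tracings distinguish the parent mutant and their confidence intervals exclude meaningful residual lobing, since overlap cannot establish rescue.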